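## Low plateaus hide antibody breadth

An HIV-1 antibody can neutralize largely the same viruses as its donor's plasma yet plateau below 50% inhibition on most of them. Breadth usually counts only viruses with an IC50, the concentration giving 50% inhibition, so this real activity is scored as resistance. An antibody with less than half the plasma's breadth at IC50 can nearly match it at a 20% cutoff.

Such an antibody likely shares the plasma's dominant specificity. However, antibodies to another site could favour the same strains and supply much of the plasma activity on low-plateau viruses. Why the curves plateau is unknown.

## Score the panel at IC20

When plateaus are low, score the whole panel at absolute IC20, the concentration giving 20% inhibition rather than 20% of the curve's maximum. Also report maximum inhibition, IC50 and IC80.

This cutoff lies nearer background, so include an irrelevant antibody and distrust calls wherever it also reaches 20%. Include weakly neutralizing antibodies too, which should not become broad.

Count plasma as positive when its ID50, the dilution giving 50% inhibition, is beyond 1:100. Compare which viruses are neutralized, and calculate Spearman's correlation between IC20 and ID50. An antibody that tracks plasma gives overlapping calls and a strong negative correlation, because low IC20 values accompany high titres.

## Read the curves behind missing IC50s

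Before demoting an antibody for poor breadth, inspect replicate curves for plasma-sensitive viruses lacking an IC50, alongside an irrelevant antibody at the same concentrations. If inhibition rises with dose and levels off between 20% and 50%, clearly above the control, use IC20. If it is still rising, test higher concentrations. If it is flat but above the control, test lower concentrations, since it may already have plateaued. If it matches the control, keep the resistant call. This check detects missed activity, not what the plasma targets.

## Where IC20 applies

Agreement between IC20 and plasma is established for antibody CAP248-2B in TZM-bl pseudovirus assays. Other lineages also show low plateaus, but a plasma match there cannot be assumed.

IC50 remains right when curves approach complete inhibition. Use IC50 or IC80 when choosing antibodies for prevention or treatment, because a plateau below 50% leaves most infection unblocked.

When explaining plasma breadth, keep a low-plateau antibody as a candidate if its IC20 values track plasma, and continue mapping for other specificities.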